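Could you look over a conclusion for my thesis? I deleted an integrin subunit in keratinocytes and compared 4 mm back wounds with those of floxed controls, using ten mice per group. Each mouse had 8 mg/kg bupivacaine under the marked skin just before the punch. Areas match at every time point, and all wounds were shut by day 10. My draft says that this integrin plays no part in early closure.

Hold that sentence until you have compared the genotypes without bupivacaine. Its drag on healing can last days, bringing controls level with impaired mutants even though both close on time. Not every lab sees slowing, so check your own line.

Run mutants and controls together, randomly assigning saline or bupivacaine, and arrange alternative pain relief for all with your vet. Compare each mouse's area under the normalised curve through day 5. Suspect masking if the drug delays controls and shrinks their lead. Your present draft should say that no difference was detected under bupivacaine, which could conceal one.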